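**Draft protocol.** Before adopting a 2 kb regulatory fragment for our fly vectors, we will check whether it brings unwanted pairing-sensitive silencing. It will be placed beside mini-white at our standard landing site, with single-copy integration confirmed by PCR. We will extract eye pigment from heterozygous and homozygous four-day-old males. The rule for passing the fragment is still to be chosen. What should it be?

**Comments.** Extra insertions would confuse dosage, but your single-copy check covers that. Any pass rule, however, needs a picture of normal behaviour, and a ready-made picture carries its inaccuracies into the verdict. Brain imagers face this when standard tissue maps, used merely to start a classification, bias the resulting gray and white matter labels.

Our ready-made picture would be doubled pigment in homozygotes. If the true rise were eightfold, a fragment that removed three quarters of the expected pigment would pass, and go into every later vector. Mini-white on its own can rise that steeply at some sites, though the cause is unknown, so base the rule on a measurement.

1. Integrate the same vector without the fragment at this site.
2. Assay both zygosities of both lines, using 30 to 50 four-day-old male heads per extract.
3. Divide the fragment line's heterozygote/homozygote ratio by the control's.
4. Pass the fragment, for this site only, if the score is near 1 with narrow uncertainty.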